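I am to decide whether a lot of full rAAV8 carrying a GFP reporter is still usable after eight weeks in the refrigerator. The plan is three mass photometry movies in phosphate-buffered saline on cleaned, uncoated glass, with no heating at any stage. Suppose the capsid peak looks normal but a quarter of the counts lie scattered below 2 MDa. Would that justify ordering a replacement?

Unheated full rAAV8 on uncoated glass is the combination that catches my eye. In this buffer, about four in ten capsid events are particles coming off the surface, and broad low-mass counts accompany them even in lots that look fragment-free by ultracentrifugation. Those short visits probably create the counts, although I can't exclude traces of real material. Calling the lot one-quarter degraded would overstate my evidence.

I'll extend the mass axis below zero, where departing particles are recorded, and see whether the scatter has a mirror image. For each movie, I'll divide negative capsid events by positive plus negative capsid events, using equal windows. I'll also record buffer alone. If it is clean, subtracting it solves nothing, and if it shows the scatter, I'll examine the buffer and instrument.

A distinct positive peak, or unexpectedly few departures, would call for nuclease beside a water control. To establish fragmentation, I'll request sedimentation velocity at 20,000 rpm and 20°C, monitored at 230 and 260 nm. I won't replace the lot on the scatter alone.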